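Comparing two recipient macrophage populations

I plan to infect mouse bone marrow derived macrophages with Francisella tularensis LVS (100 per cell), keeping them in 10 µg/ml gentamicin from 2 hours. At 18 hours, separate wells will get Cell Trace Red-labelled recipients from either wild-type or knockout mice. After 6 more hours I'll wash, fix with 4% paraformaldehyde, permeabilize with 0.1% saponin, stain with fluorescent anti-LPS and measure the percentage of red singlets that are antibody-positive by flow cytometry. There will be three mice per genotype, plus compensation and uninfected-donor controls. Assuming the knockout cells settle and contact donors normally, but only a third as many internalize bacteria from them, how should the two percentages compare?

Your stain will detect LPS on the surface of a recipient as well as inside it, and gentamicin-killed bacteria will still stain. Free bacteria that stick to recipients, or are swallowed by them, could therefore add a background to both genotypes. To turn a threefold difference into a 1.5-fold one, that background would have to be about as large as the true wild-type transfer signal.

As a rough estimate, if half the donors carry a hundred bacteria each and a few percent of those rupture, they release a few bacteria per cell in the well. Gentamicin prevents these from multiplying, and the medium change at 2 hours should remove most of the inoculum. Unopsonized LVS attaches to and enters macrophages inefficiently, which is why you need 100 per cell initially. A few per cell over six hours should mark perhaps one to a few percent of recipients after washing. Direct contact with heavily loaded donors could plausibly reach 10 to 30%, so transfer should dominate. Your singlet gate also removes most recipients that are merely attached to an infected donor.

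Saturation could compress the difference if nearly every recipient became positive, but that is unlikely in six hours. The one or two bacterial doublings possible in that time will mainly brighten cells that are already positive.

You should see the knockout percentage at roughly a third of the wild-type value, perhaps slightly higher. For illustration, true values of 18% and 6% with a shared background of one to two points would read as about 19 to 20% and 7 to 8%. Surface staining is unlikely to conceal a defect of that size.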